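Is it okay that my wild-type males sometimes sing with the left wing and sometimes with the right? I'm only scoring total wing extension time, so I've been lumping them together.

Yes, lumping them is fine. Males normally sing with one wing at a time and switch between them, usually extending the one nearer the female, so summing left and right is the standard way to score total wing extension. You'd only need to separate them if you were studying wing choice or using a one-sided manipulation.

A few scoring habits will keep the totals comparable:

1. Use the same threshold for both wings. An angle of at least 30 degrees from the body axis is a common choice, and you should leave out grooming and brief flicks of both wings.
2. Use a fixed observation window, typically 10 minutes or until copulation begins, and always start the clock at the same event, such as introducing the female.
3. Divide extension time by the time observed to get a wing extension index. Otherwise, a male that mates quickly will look like a poor singer. If you want to know how much he sings while courting, divide by total courtship time instead, and say which you used.

If you later score mutants, note any sustained extension of both wings at once separately, since that can be a phenotype that a combined total would hide. The wild-type videos you've already done don't need rescoring by side.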